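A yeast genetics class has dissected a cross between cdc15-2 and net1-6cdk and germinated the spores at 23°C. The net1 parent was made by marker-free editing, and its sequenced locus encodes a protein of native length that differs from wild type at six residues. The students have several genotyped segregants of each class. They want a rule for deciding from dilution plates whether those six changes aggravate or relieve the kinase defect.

Let L be the highest temperature at which cdc15-2 grows. Substitutions in Net1 shift that limit by m. An epitope tag, if present, adds its own shift t and a further shift j that occurs only when tag and substitutions share a protein.

A tagged double mutant therefore grows up to L + m + t + j, and its tagged control up to L + t. Subtraction leaves m + j, whose sign need not match m. This is why a tagged allele should be rebuilt before crossing. Indeed, net1-6cdk-TEV-9Myc reportedly worsens cdc15-2 while untagged net1-6cdk suppresses it, although that evidence concerns one allele and is partly unpublished.

The class's protein has native length and only six changed residues. Thus t and j are both zero, and the ordinary comparison gives m directly:

m = double-mutant limit − cdc15-2 limit.

The students should spot tenfold dilutions of their existing segregants at temperatures spanning L. A consistently positive m means suppression, and a negative m means enhancement. This describes growth, and exit timing would require synchronized cells.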